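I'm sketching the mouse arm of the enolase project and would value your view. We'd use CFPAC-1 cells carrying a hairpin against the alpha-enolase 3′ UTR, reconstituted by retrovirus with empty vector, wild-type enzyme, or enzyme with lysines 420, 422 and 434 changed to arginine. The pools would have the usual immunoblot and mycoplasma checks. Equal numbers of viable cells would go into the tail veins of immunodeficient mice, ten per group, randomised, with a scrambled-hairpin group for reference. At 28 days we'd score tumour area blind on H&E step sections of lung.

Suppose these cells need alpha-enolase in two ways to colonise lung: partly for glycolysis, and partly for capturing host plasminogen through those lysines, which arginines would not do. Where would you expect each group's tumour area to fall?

We can begin by listing what each pool has. The hairpin targets the 3′ UTR, so coding-sequence constructs escape it. Wild type restores both functions, the mutant should restore glycolysis alone, and empty vector restores neither. All three share the hairpin and retroviral handling, so those effects should largely cancel. The scrambled group is less closely matched, which makes wild-type rescue our proper comparator for the mutant.

What would not cancel is a second defect caused by the substitutions. If the mutant accumulated poorly, lost catalytic activity or failed to reach the surface, we could wrongly blame lysine binding. However, lysine to arginine preserves charge, and these residues sit near the C-terminus and are not the catalytic lysines. We would need a substantial loss of functional enzyme to push the mutant down to empty vector, which is unlikely with such conservative changes, and our immunoblot would reveal poor accumulation. The blot cannot show surface delivery, but we have no particular reason to expect that to fail. Even if it did, the result would still be lost plasminogen capture with glycolysis preserved, so the ranking would hold.

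We might also ask whether arginine-bearing and wild-type cells would look alike because human enolase cannot use mouse plasminogen. Lysine recognition by plasminogen kringles is conserved, though, and your supposition already grants that host capture contributes, so that should not erase the gap.

We therefore expect scrambled and wild-type rescue to have the largest tumour areas and to be roughly equal, with rescue a little lower if re-expression is incomplete. Empty vector should have the smallest area, though probably above zero because knockdown is partial. The triple mutant should fall between them. Its shortfall from wild type reflects plasminogen capture, and its advantage over empty vector reflects restored glycolysis. We cannot predict the exact spacing, and the two contributions need not be additive.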